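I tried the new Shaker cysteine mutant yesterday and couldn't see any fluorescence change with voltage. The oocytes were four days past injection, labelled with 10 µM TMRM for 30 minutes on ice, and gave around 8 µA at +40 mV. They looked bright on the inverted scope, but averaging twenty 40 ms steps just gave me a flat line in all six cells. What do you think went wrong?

My best bet is too few channels. For conducting Shaker, 8 µA represents roughly ten million channels, and fluorometry usually needs tens to hundreds of times more. Even uninjected oocytes look bright after TMRM, so your signal could easily be buried in background.

Put the cysteine into the nonconducting W434F background so you can clamp at high expression, inject about 50 ng of intact cRNA, and look for at least 1 nC of gating charge. To reduce background, keep the oocytes at 12 °C for three or four days, block native cysteines with 1 mM tetraglycine maleimide for an hour, then wash and move them to 18 °C for a day to bring channels to the surface. Label as before in high-potassium solution, rinse well and face the dark pole towards the objective.

The next possibility is the dye or detection. Maleimides hydrolyse, so use a fresh aliquot in dry DMSO. Check that the detector is DC coupled and that halving the light halves its output, since saturation also gives a flat line. You need to resolve changes of about 0.1%, so subtract the baseline and expand the scale on yesterday's traces too.

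Finally, the site may be inaccessible, insensitive to movement, or reporting something slow. Your 40 ms steps should catch activation but could miss slow inactivation. Hold at -90 mV, prepulse to -120 mV and try 200 ms steps up to +60 mV, plus a few lasting five seconds, with 30 seconds for recovery.

The quickest way to separate these is to run a proven reporter, such as A359C or M356C, and uninjected oocytes alongside your mutant. If a well-expressed control is flat, fix the dye or optics. If it works and your mutant stays flat at similar gating charge, blame the site. In that case, try Alexa 488 maleimide, then move the cysteine by a residue or two.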